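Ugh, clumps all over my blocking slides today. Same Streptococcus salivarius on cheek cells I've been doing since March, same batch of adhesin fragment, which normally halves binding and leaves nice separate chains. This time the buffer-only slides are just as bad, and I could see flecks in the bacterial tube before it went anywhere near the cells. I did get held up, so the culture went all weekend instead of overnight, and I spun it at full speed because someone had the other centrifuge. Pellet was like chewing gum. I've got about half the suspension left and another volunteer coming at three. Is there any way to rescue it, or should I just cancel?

I'd move the volunteer to tomorrow if these slides are meant to count. The weekend culture is the likeliest culprit, since old cultures accumulate dead cells, released DNA and sticky surface material, and the hard spin will have packed it all together. Flecks in the tube and bad buffer controls mean there's no reason to suspect your fragment. Even if you disperse the clumps, those bacteria may not display the adhesin as your overnight cultures do.

If you want to try a rescue before cancelling, give it half an hour:

- Dilute the suspension a few fold in your usual buffer, pipette thoroughly and vortex for 30 seconds. If it disperses and stays that way, packing was the main problem.
- If it's stringy, add DNase I at about 50 µg/mL with 5 mM magnesium chloride for 15 minutes at 37°C. Losing the stringiness points to DNA from lysed cells. Wash gently afterwards.
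- Let the remaining flecks settle for five to ten minutes, take the upper suspension and reset the OD, because you'll have lost a lot of cells.
- Check a wet mount, then check again after 15 minutes. If you don't see your usual separate chains, stop there. I'd skip sonication, which shortens chains and changes what you're counting.

Even if it looks good, treat today's run as a pilot, with its own buffer control, and keep it out of the data you've pooled since March.

For the real repeat, start a fresh overnight today from a plate or frozen stock. Harvest at your usual age and speed, or around 3,000 × g for ten minutes, matching g rather than rpm if you're on the other centrifuge. Loosen the pellet in a small volume before topping up, and look at a wet mount before anyone swabs a cheek. If that fresh culture also clumps, restreak from the freezer to check purity and make fresh medium and buffer.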